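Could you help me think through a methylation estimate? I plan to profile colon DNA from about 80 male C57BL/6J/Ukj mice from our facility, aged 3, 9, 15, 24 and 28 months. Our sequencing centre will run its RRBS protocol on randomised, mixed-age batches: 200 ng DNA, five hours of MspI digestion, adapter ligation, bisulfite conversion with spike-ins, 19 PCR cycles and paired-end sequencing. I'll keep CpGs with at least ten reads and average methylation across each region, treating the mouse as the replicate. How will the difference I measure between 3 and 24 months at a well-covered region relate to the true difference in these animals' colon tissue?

Let's start with what we count: the fraction of molecules whose cytosines resist bisulfite. MspI cuts regardless of methylation at its internal CpG, so we sample both states. Hydroxymethylcytosine also resists conversion, but it is scarce in colon. Shifts in cell mixture count as real here, because we are asking about tissue.

Could the facility or centre manufacture an age effect? We would need an error that tracks age, and randomised, mixed-age batches prevent that for processing. With no true difference, we would expect both groups to carry the same offset and subtract to about zero. Facility quirks could limit generalisation, but they are part of these animals' true methylation.

What about conversion and 19 PCR cycles? A 1% conversion failure shrinks a difference by only about 1% of itself, and the spike-ins check that. Duplicates make ten reads less informative than ten molecules, and amplification bias can modestly rescale a difference, but averaging across a well-covered region and roughly 16 mice per age controls most of the noise.

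So we should expect the measured difference to match the true tissue difference in direction and approximately in size, roughly within a few percentage points, provided we compare the same CpGs at both ages.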